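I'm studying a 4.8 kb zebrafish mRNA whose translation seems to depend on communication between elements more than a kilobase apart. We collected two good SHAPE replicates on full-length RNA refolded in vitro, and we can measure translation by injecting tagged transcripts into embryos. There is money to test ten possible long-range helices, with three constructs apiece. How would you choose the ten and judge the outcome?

Draw your candidates from two folds, one of which ignores your probing data. Your reactivities describe the main conformation in buffer, where a helix that is transient or protein-assisted in embryos may be absent. The usual pairing term, 2.6 × ln(reactivity + 1) − 0.8 kcal/mol, becomes a penalty above about 0.36. Deeper sampling or nudging those constants may therefore leave the helix hidden.

1. Fold all 4.8 kb with SHAPE, then with thermodynamics alone. Remove any maximum pairing distance, force only independently verified structures, and sample suboptimal structures in each run.
2. Combine the long-range helices in one table, marked as shared, SHAPE-only or thermodynamics-only. Considerable disagreement is normal.
3. Give four slots to shared helices and three to each remaining class. That division is sensible but untested. Use pairing probability to rank within classes, and do not average across runs, which would sink candidates found only once.
4. Leave thermodynamics-only candidates at their rank even when a strand is highly reactive, lies in a hairpin loop or has a nearby partner. A functional contact can look just like this after refolding, and a third replicate could not exclude it.
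5. Look for complementary segments that the SHAPE model places close together but does not pair with each other. Measure closeness by counting the base pairs crossed between them. Use this only as a hint, as its predictive value is unknown.
6. Build a disrupting mutant for each strand and a double that restores complementarity. Express translation as a fraction of wild type. If the singles give A and B, independent defects predict A × B. A double clearly above A, B and that product supports pairing, even with partial rescue. Retest weak effects under limiting or competitive conditions.

Evidence for this strategy is thin, and its false-positive rate is unknown, so let the rescues decide. A contact missing from both folds remains possible, particularly a pseudoknot.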